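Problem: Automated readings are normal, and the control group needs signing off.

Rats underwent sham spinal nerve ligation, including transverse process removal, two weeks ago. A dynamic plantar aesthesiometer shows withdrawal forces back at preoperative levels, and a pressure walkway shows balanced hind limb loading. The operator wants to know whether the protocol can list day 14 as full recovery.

Cause for caution: The force ramp ends at withdrawal, and walking does not test painful forces. Both instruments can therefore miss persistent operated-side hyperalgesia.

Action: Test shams and naive rats preoperatively and on day 14 with filaments extending far beyond threshold. Rate each response from none through withdrawal to licking or biting. Calculate the change in area under the intensity curve above each paw's preoperative threshold. Sign off only if the sham-naive confidence interval excludes a meaningful excess. Results vary among laboratories, so confirm this locally.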